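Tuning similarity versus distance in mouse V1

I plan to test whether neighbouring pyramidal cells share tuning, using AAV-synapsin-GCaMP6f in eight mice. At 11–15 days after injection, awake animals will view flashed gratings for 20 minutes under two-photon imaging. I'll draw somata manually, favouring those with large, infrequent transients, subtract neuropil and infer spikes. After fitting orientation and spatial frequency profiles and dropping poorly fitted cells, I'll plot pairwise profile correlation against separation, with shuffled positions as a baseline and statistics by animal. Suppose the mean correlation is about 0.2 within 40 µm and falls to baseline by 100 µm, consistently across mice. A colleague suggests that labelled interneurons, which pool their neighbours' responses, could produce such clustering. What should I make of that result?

Let's imagine that we publish clustering and it proves false, although the shuffle and all eight mice looked fine. Shuffling shows that similarity depends on position, but it cannot tell us which cells we drew or whose light we collected. Those are the two steps to examine.

Synapsin does label interneurons, so your colleague's mechanism exists. They make up roughly 15 to 20% of cortical neurons. However, the ones that best fit the pooling description, parvalbumin cells, tend to have high firing rates, small calcium signals per spike and broad tuning. Choosing large, infrequent transients and dropping poor fits both work against them. If roughly 5% of our retained cells are interneurons, about 10% of pairs contain one. With a baseline near zero, those pairs would need a correlation of about 2 to produce a mean of 0.2, which is impossible. Even with no filtering, about a third of pairs would need to average roughly 0.6. And if pyramidal tuning were randomly arranged, pooling many neighbours would give a flat profile that resembles any single neighbour only weakly.

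Shared fluorescence is the other candidate, since it also falls with distance and would recur in every mouse. Direct spillover mostly affects touching somata, within roughly 15 to 20 µm. Neuropil reaches further, but it is broadly tuned, we have subtracted it, and spike inference on large transients gives small residuals little weight. To explain the whole effect, shared residue would have to supply roughly a fifth of the variance in each tuning profile. That seems unlikely, though it could inflate the closest pairs. We can check by excluding touching cells and varying the subtraction coefficient.

We should read the result as real, modest clustering of tuning among predominantly pyramidal cells, fading by about 100 µm. Interneurons are very unlikely to account for it. The claim applies to the responsive, well-fitted cells we sampled, and it describes a local bias rather than orientation columns.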